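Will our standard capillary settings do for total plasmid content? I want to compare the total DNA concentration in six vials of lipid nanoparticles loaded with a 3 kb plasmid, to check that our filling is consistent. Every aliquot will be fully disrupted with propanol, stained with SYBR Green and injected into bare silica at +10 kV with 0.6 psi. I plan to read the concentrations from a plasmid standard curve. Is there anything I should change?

Those settings suit your measurement. They become a problem when someone wants to measure free plasmid beside intact particles, because the two travel together at normal polarity. That overlap, seen qualitatively with one plasmid, is the reason to use a neutral coating and reversed polarity for free DNA. Your aliquots will be fully disrupted before injection, and you want all of the DNA, so you have no free and encapsulated fractions to separate.

I would run it like this.

1. Mix each vial gently and take equal aliquots. Apply your full disruption treatment identically to all of them. The usual range is 10–50% v/v propanol for 10 minutes at room temperature, and you should keep to the concentration that completely opens your formulation.
2. Prepare a blank and plasmid standards that span the expected concentrations. Match their buffer, propanol and lipid content to the samples, using empty particles for the lipid, since the surroundings can affect dye fluorescence.
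3. Stain samples and standards with 10% v/v of 1:100 SYBR Green, allowing the same time for each. Keep the tubes capped so that evaporation doesn't concentrate them.
4. Fill the capillary with 25 mM Tris at pH 8.0 containing 1:10,000 SYBR Green. Run at +10 kV with 0.6 psi, using identical injections and a few replicates per vial. Repeat a middle standard at the end to reveal any drift.
5. Integrate the DNA signal in the same way throughout, and fit area against concentration for the standards. For a straight line, the vial concentration is (area − intercept)/slope, multiplied by the dilution factor.
6. Compare the differences between vials with your replicate scatter and your filling tolerance.

Keep the bare silica capillary and normal polarity, and report the results as total DNA.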